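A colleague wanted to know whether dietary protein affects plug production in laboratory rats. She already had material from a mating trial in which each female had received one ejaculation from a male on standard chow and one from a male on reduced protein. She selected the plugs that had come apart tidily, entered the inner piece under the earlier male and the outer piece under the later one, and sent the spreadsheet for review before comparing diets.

These entries cannot support the comparison, because a tidy break does not establish ownership. In bank voles, the inner piece can include material from both males, leaving only part of the later male's plug outside it. Rats may differ, but weighing cannot show that. She should replace both individual masses with missing values and state how many matings were dropped. To compare diets, she should give each male at least a week's rest, pair him with an unmated female and weigh that plug. Seminal vesicle mass is another option, once shown to predict single-male plug mass in her rats.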